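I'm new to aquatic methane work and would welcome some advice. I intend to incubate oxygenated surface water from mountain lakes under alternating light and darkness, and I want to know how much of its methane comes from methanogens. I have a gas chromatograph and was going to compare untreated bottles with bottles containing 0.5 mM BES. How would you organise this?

Build in a molecular check from the outset, because the bottle comparison cannot answer this alone. BES inhibits methanogens, yet you should expect it to raise net methane production in something like a third of such incubations. This can occur with no methanogen transcripts detectable at the end, and the explanation has yet to be pinned down.

Filter water at setup and at harvest for mcrA and methanogen 16S rRNA genes and transcripts. You need both times because early expression can vanish.

For the gas, follow triplicate treated and untreated bottles for four days, measuring every 6–24 hours, as an initial fall can reverse. Do this on several dates. Add equivalent dark bottles to learn whether light matters, and 0.22 μm filtrate to reveal abiotic chemistry.

When treated bottles produce more, abandon the subtraction. When they produce the same or less, let the markers guide you, since stimulation may be offsetting inhibition. Accept a methanogen contribution if expression accompanies a fall, and seek another producer if methane accumulates while markers stay absent.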